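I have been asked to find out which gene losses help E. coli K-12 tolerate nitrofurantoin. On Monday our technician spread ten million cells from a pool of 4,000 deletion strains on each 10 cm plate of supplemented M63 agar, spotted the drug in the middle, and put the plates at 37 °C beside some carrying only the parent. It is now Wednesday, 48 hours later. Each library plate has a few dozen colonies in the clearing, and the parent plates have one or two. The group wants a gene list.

Can I pick today? A finished lawn only tells me about cells that met little drug. Resistant cells inside the zone can stay partly inhibited and surface days later. That is the problem with sulfonamides, whose plates need about a week and whose empty zones mean nothing at two days.

But this is nitrofurantoin, which is not a sulfonamide. For other familiar classes, with E. coli on this medium at this temperature, 48 hours is enough, and my library plates already stand well above the controls. I will score now, as usual.

First I should check that each strain had a fair chance. Cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). With a band of roughly 200 mm² just inside the edge, that is (10,000,000 / 4,000) × (200 / 7,850), or about 60. That is plenty.

Next I will photograph everything and record the counts. The parent plates have had the same time in the incubator, so their stray colonies show how much to expect from spontaneous mutation or fading inhibition.

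Then I will pick up to about 48 colonies from inside each library zone and identify the deletions by sequencing. A gene goes on my list only if at least two separate colonies carry its deletion, because a lone colony could owe its survival to an unrelated mutation.

To confirm each candidate, I will mix it 1:500 with the parent, repeat the assay for the same 48 hours, and test four colonies from the zone. If three or four are the mutant, I will count that as strong confirmation.

My report will note that very small effects, essential genes and deletions that disturb their neighbours may have been missed. Nothing here calls for a longer incubation, so I will start picking this afternoon.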